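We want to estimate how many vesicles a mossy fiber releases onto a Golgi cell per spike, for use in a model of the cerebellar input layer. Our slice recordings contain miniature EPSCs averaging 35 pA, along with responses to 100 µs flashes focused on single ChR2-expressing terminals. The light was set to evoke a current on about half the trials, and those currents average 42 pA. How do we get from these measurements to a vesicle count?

Dividing 42 by 35 gives 1.2 vesicles per success, which could make a connection that normally releases several vesicles look as though it releases one.

To see why, let q be miniature amplitude and E be flash energy, equal to power × duration. Let F(E) be the failure fraction and k(E) the mean vesicle count per success. If quanta sum linearly, success amplitude is

A(E) = q × k(E),

and the mean over all trials is

M(E) = [1 − F(E)] × q × k(E).

With electrical stimulation of an axon, every spike arrives fully formed, so k is independent of stimulus strength. Light on a terminal offers no such guarantee. Weak photocurrent may depolarize it slowly, reduce calcium entry and push k toward one. F also includes trials in which excitation failed. Both terms must therefore be measured where they stop depending on E.

1. At each isolated terminal, increase E from subthreshold, with 80–100 trials per level and a detection window of at least 10 ms.
2. Plot A, F, latency and its SD. Fit M with a sigmoid, and scale E by its midpoint to compare terminals.
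3. Select the lowest energy, E*, at which A and F are both flat, with latency near 1–2 ms and SD near 0.1–0.2 ms. An initial rise in A need not mean another fiber, but a later step is suspect.
4. At E*, shift the spot in 2 µm increments and require responses to vanish within about one diameter. Check agreement with electrical responses and block by TTX, which alone cannot establish normal release.
5. Calculate vesicles per success as A(E*)/q, and vesicles per spike as **m = [1 − F(E*)] × A(E*)/q**.

The count per success may rise two- to threefold. Support for this effect is mixed and its mechanism is unconfirmed, so let your measured A(E) decide instead of applying a correction factor.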